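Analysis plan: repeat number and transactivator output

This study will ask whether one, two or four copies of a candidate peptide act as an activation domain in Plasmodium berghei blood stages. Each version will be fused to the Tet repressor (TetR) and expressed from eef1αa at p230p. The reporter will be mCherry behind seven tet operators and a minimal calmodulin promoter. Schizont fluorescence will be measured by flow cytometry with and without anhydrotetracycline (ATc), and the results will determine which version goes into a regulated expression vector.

Primary comparison. Each untreated fusion will be compared with an untreated line expressing TetR alone. In this system, TetR with no activation domain can give about as much signal as a fusion that ATc shuts off. Some fusions exceed that level, but repression does not reveal which, because ATc releases the whole protein from the operators. Neither fold repression nor signal above wild type will therefore count as evidence that the peptide is active.

Lines. The TetR-only line will be built alongside the three fusions. All will carry single-copy cassettes at the same locus, with an identical driving promoter and reporter, and will be cloned by limiting dilution. Wild-type, no-operator and constitutive reporter controls will accompany them.

Treatment. Infected mice will receive 0.2 mg/ml ATc in light-protected 5% sucrose water for 36 hours, and a parallel group will remain untreated. Their parasites will be cultured with or without 1 μg/ml ATc, respectively, for 14 to 24 hours.

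Measurement. Schizonts will be purified on Nycodenz and stained with Hoechst 33342 for 15 minutes. We will collect 10,000 events per sample, gate schizonts on Hoechst, and record mean mCherry fluorescence. Every line will be included in each of three independent experiments.

Statistics. The experiment, and not the individual cell, will be the unit of replication. Within each experiment we will calculate

excess = untreated fusion mean − untreated TetR-only mean.

We will test each version's excess against zero across experiments, adjusting for the three comparisons. The ATc response will be reported separately as a measure of regulation.

Decision. A version that only matches TetR alone will be reported as unproven and not as inactive, since output also depends on abundance and the fusion could be scarcer. Only versions with a significant positive excess will be credited with activation, and the vector will use the one among them with the largest excess that ATc also shuts off.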